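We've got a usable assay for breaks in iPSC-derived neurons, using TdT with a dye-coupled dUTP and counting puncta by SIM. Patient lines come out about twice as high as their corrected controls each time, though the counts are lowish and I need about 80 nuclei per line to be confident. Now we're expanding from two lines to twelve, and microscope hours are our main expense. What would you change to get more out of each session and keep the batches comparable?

Keep the assay, since it reproducibly separates your lines, and cut imaging time.

1. Image one existing pair by both SIM and deconvolved widefield or confocal. Sparse puncta often don't need SIM, so if the twofold difference holds, reserve it for spot checks.
2. Use multiwell #1.5 glass, pick nucleus-rich fields by DAPI alone, and automate acquisition with stacks just covering the nuclei.
3. Stain and image each patient line beside its corrected control, spreading the 80 nuclei over three differentiations of matched age.
4. Include a reference line and a no-TdT well in every batch. Keep reagent lots and settings fixed, and analyse within-pair ratios.

Higher counts could mean fewer nuclei, and short reactions rich in natural dNTPs may leave ends without dye. Before scaling up, test one pair with 50 µM dye-dUTP and 10 µM total dNTPs for 12 hours at 37 °C, humidified. Switch only if the lines separate better and background stays low. Otherwise, pilot BrdUTP with antibody detection, since TdT incorporates it more readily.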